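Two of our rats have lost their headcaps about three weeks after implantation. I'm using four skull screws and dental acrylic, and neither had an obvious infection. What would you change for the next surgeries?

I'd change the skull preparation first, since loss at three weeks without infection usually means a poor bond has let the cap rock until the screws loosen. Remove all periosteum, stop every bleed, lightly score the bone and dry it completely. Then apply C&B Metabond or Super-Bond before the acrylic, which barely adheres to bone by itself.

Next, improve the screw grip. Use five or six, spread across several skull plates and clear of sutures. Drill undersized pilot holes with a sharp bit, short bursts and saline cooling, because overheated bone resorbs over the following weeks. Advance each screw about 1 mm, relocate any that spin, and work cement under the heads.

Also reduce knocks and leverage. Keep the cap low and smooth, remove hoppers it could catch on, and support it when plugging in.

The lost caps should tell you which matters most. Screws that came out clean suggest poor grip or resorption, attached bone fragments suggest force, and screws left in the skull mean the acrylic never locked around them. Soft or smelly tissue underneath deserves a culture, as infection can hide there.

If caps still loosen, add anchors in the lateral skull so they resist pulling from another angle. Meanwhile, check your remaining rats for wobble and show any loose caps to your vet.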